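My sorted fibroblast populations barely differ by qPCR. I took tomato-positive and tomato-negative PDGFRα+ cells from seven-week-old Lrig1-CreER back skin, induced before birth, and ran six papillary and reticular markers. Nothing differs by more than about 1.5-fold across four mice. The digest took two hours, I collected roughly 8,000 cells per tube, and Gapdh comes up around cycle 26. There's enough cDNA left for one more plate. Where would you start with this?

I'd start with the markers, because my best bet is that they no longer separate these cells at seven weeks. Many classic papillary and reticular markers were defined around birth and fade or shift afterwards. Dlk1 largely switches off, for example, and CD26 broadens. Tomato records what a cell was at induction, so good tracing can still give similar adult profiles.

A close second is a mixed comparison. Efficient Lrig1-CreER induction at E16.5 can label reticular fibroblasts and occasional Sca1-positive cells in the fat, as well as upper dermis and dermal sheath, so your positive tube may span both layers. Sparse induction mainly marks arrector pili and dermal papillae, leaving unlabelled papillary cells in your negative tube. Before using the cDNA, look at sections from these or matched mice, scoring sheath cells separately from fibroblasts between follicles. Tomato at all depths, or in only a small share of upper fibroblasts, would help explain the result.

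Third is low input. Gapdh at 26 is somewhat late for 8,000 cells unless the cDNA is well diluted, so check your raw marker values. Beyond about cycle 32 to 33, or with replicates over half a cycle apart, the fold changes are shaky. The two-hour digest may also have blunted differences.

On the last plate, I'd run all eight samples in duplicate for tdTomato, Pdgfra, Ly6a, Gapdh and a second reference such as Rplp0, leaving 16 wells for controls. Strong tdTomato enrichment supports the sort, although the unrecombined reporter can give some background. Pdgfra should be similar in both, and Ly6a (Sca1), which remains useful for deep fibroblasts, should be higher in the negatives if the label favours upper dermis. If tomato and Ly6a both separate, suspect your original panel. If only tomato does, the fractions probably overlap in depth or you lost the deep cells when scraping off fat. If tomato doesn't, revisit the gates.

Next time, include P2 skin as a positive control, compare tomato-positive Sca1-negative cells with tomato-negative Sca1-positive cells, shorten the digest to about an hour and sort straight into lysis buffer. If your conclusion depends on separating lineages, add a Dlk1-CreER trace at E16.5, which should stay in the lower dermis. If adults still look flat, RNAscope on sections will show expression by depth without a digest.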